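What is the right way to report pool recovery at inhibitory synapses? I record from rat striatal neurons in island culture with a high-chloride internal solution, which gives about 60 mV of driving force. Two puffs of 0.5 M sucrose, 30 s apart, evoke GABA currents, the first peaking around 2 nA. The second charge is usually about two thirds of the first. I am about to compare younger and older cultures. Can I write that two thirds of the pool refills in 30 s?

You can call it relative recovery of sucrose-evoked charge at 30 s, but some of the missing third may come from your electrode. A sucrose puff can raise access resistance, so more voltage is lost across the pipette during the next response.

Even with full refilling, the peak ratio would be about 1/(1 + I × ΔR/V), where I is the first peak, ΔR is the added uncompensated resistance, and V is the driving force. For your currents, going from 10 to 20 MΩ gives 0.75, usually with a smaller effect on charge. Such a doubling can happen, but support for that size is limited, so find out what your cells do.

1. Most importantly, deliver a 5 mV hyperpolarization roughly 100 ms before both puffs. Dividing 5 mV by the capacitive peak in nA gives access resistance in MΩ. A check after the experiment may come too late to catch the rise.

2. Give both values and their ratio for each age. Compensate if the recording tolerates it, and decide your rejection criteria beforehand.

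3. Work out I × R for each response from the resistance left uncompensated. If it is a sizable share of V, convert every sample to I/(1 − I × R/V), using magnitudes. Only then remove the steady current and integrate. Show this as a sensitivity analysis, because it assumes linear conductance, well-clamped dendrites and constant resistance during each puff.

4. Look for poorer recovery in cells with larger I × ΔR. If you find it, reduce the currents with a subsaturating, slowly dissociating GABA-A antagonist. A higher ratio would point to a recording contribution.

5. Keep conditions identical across ages and confirm that resistance changes similarly. If older cultures give bigger currents, they will suffer more from the same rise.

To claim an absolute fraction, you would additionally need complete pool depletion, with no residual desensitization or shift in the chloride gradient.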